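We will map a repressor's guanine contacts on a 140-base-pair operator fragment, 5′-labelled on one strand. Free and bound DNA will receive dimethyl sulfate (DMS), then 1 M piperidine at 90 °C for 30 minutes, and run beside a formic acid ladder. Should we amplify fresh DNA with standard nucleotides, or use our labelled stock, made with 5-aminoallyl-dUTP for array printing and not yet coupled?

The stock would bring an unnecessary chemical group into a harsh procedure. Conditions chosen for one transformation often perform others when offered new material. Cell lysate used to synthesise a protein, for instance, can also add phosphates that skew a later degradation test.

Here the added group could produce false guanine bands and misplace the repressor's contacts. In an aptamer, aminoallyl-dU is cleaved in both the DMS and formic acid reactions, for reasons unknown. I suspect the same in a duplex, but that needs testing.

1. Prefer fresh DNA, since the contacts you want don't require the modification.
2. If you must use the stock, make its ladder from that same stock.
3. Provisionally read its ladder as A, G and aminoallyl-dU, and its DMS lanes as G and aminoallyl-dU.
4. Compare its pattern once with thymine-containing DNA, which should lack the additional bands.
5. Infer contacts only from bands assigned to guanine.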